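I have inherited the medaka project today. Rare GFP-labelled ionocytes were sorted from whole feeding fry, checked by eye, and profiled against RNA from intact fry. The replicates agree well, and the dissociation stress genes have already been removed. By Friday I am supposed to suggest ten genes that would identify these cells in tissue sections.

First I must look up which organ makes each top gene. Feeding fry have a working pancreas, whose cells might glow enough to pass both gate and microscope. Their enzyme transcripts are so abundant and exclusive that slight co-sorting could beat every ionocyte marker, in every replicate. Simply taking the top ten is therefore unsafe. I will set aside any digestive block and genes tracking it, locate established ionocyte markers, and choose candidates down to that depth. Then I will request in situ hybridization on intact fry to see where they are expressed.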